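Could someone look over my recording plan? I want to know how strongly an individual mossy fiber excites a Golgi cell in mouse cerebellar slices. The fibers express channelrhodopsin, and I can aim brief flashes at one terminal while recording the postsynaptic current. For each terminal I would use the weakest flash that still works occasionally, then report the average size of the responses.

The words "weakest flash" are what stand out. At this synapse, events near optical threshold come several milliseconds late and are very roughly 40% as large as those at higher energy, even with failures left out. Your average would understate the connection.

With inhibition blocked, raise the energy stepwise at each terminal, collecting 80–100 trials per level. Take the amplitude from the range where it stops growing and timing becomes tight. That range differs greatly between terminals.

Findings vary from lab to lab, so also shuffle no-light, threshold and plateau trials at a few sites, 80–100 of each, and score them in one 10–15 ms window. Small, late events in excess of the no-light rate are evoked by the flash. If there is no excess, count them as background, tighten the window and recalculate.

If expression is sparse, finish by moving the spot sideways to see that the response is local. Unless your threshold successes prove as large as your plateau successes, report the plateau amplitude.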